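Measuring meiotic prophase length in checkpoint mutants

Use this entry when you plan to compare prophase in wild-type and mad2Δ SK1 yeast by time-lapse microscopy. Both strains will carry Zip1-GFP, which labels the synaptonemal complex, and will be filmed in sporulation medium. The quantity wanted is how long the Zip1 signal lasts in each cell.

1. Use the standard scoring. In SK1 meiosis I, mad2Δ often releases Cdc14 before its kinetochores split and is slow from prophase exit to splitting, but this measurement uses neither release nor splitting.

2. Film both strains under identical conditions, starting before Zip1 appears, so that no interval is cut short.

3. Record when Zip1-GFP appears and disappears, using one threshold, because different thresholds would shift the durations.

4. Subtract appearance time from disappearance time for each cell. Report that as prophase length without adjustment, since both endpoints come from Zip1 itself.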